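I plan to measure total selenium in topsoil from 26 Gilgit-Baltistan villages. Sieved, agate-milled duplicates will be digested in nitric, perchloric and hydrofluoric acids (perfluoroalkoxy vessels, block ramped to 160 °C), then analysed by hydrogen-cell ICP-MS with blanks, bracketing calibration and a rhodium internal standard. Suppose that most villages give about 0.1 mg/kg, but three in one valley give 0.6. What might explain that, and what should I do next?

Selenium can be lost during digestion, but nitric and perchloric acids keep it in oxidised, poorly volatile forms at 160 °C, provided the digests do not char or bake dry. Hydrofluoric acid opens the silicates, while the hydrogen cell suppresses the main argon interferences. For losses to create this contrast, you would have to lose over 80% in most villages while sparing three neighbours, in both duplicates. That is implausible, and a certified soil in each batch will document recovery.

Soil at 0.1 mg/kg is selenium-poor, whereas 0.6 is moderate and far from seleniferous. Clustering in one valley suggests different parent material, such as black shale or sulphide-bearing rock, or sediment delivered by irrigation. Greater retention by organic matter or iron oxides could also contribute.

Treat it as real local enrichment, most likely geological. Sample along that valley and an adjacent one, including subsoil, bedrock and irrigation water, and measure pH and organic carbon. Then analyse local wheat to see whether the extra selenium reaches food.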